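A cytometrist would naturally assume that an antibody recognising one receptor variant on donor killer cells will also find it on engineered cells. Yet I read that MEM154 can barely stain lines carrying the right CD16A variant, probably because they display less receptor, so they get misclassified.

Malaria workers face something similar. A drug dose that lets detergent wash the marker aldolase out of parasites can leave other cytosolic proteins behind, for unknown reasons, making them seem enclosed in organelles. In both cases, success with an easy target lends false authority to a negative.

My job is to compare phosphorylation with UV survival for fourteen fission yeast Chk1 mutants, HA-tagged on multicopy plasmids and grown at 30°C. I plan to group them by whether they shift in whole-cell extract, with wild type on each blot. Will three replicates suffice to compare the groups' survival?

Wild type is my donor cell, or my aldolase: it proves only that a strong response registers. A mutant with a small phosphorylated fraction could land among the negatives in every replicate, making phosphorylation look unnecessary for survival.

I must fix the groups before counting replicates, because unshifted does not mean unphosphorylated. For each unshifted mutant, I will immunoprecipitate from 10 mg of extract, with and without UV, and blot for phospho-S345 and the tag. Any reproducible induced band counts as positive. A negative requires wild-type-like recovery, a responding wild type, and blank S345A and vector controls. Poorly recovered mutants stay out of both groups.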